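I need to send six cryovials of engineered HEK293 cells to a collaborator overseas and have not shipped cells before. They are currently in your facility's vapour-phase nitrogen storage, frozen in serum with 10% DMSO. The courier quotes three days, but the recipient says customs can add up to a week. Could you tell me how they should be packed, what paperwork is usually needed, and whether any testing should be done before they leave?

Use a liquid nitrogen dry shipper rated for at least 14 days, since your journey could take ten. Send three vials and keep three back if these are your only stock.

1. Test for mycoplasma, and thaw a vial from the same batch to check recovery. Ask whether the recipient requires STR authentication or, for virally transduced cells, replication-competent virus testing.

2. Have your biosafety officer confirm the classification. Engineered HEK293 cells commonly travel as UN3245 or UN3373, depending on the modification and infection risk, and a trained shipper should pack them.

3. Arrange the material transfer agreement and any import permit first, as these can take weeks. You will also need an air waybill, a customs invoice, a description of the cells and modification, and an export control check. Declare the serum, since bovine material may need a certificate of origin.

4. Charge the shipper for about 24 hours and pour off all free liquid. Transfer the vials quickly into cryogenic-rated, leakproof secondary packaging with absorbent, and include a temperature logger and contents list.

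5. Dispatch on a Monday or Tuesday, once the recipient's customs broker has checked the documents.

If no dry shipper is available, use about 20 kg of dry ice in a vented, insulated box labelled UN1845, with a courier that will replenish it during customs holds.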